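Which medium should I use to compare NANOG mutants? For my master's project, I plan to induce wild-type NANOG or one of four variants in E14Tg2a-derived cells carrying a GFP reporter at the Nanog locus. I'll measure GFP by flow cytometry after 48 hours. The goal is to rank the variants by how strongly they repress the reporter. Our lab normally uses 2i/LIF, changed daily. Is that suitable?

Your signal arises when induced NANOG turns down transcription at its own locus and the existing GFP decays or is diluted by division. You therefore need a medium in which autorepression works, and it works in 2i/LIF.

The medium would be a problem if you took repression there as proof that ERK is dispensable. CHIR99021 raises phospho-ERK, which resurfaces after about 8 hours in serum-free 2i/LIF. Anyone testing ERK dependence should use 1 µM PD0325901 alone in serum/LIF and, given the disagreement among labs, blot their own cells early and late between feeds.

You are ranking proteins under one shared condition, with no claim about ERK. Switching to PD0325901 alone would actually remove the repression you want to measure.

Include wild-type and empty-vector controls, and feed everything on the same schedule. For each construct, divide background-corrected GFP in induced cells by that in uninduced cells. Confirm comparable protein levels, so that poor expression is not mistaken for weak repression, and repeat with independent cultures. Go ahead in your usual 2i/LIF.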